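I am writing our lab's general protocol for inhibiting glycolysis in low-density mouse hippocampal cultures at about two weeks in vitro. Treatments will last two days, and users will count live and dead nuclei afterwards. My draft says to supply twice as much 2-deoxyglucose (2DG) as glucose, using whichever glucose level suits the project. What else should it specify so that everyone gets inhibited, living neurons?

It must specify both concentrations. The sugars compete for uptake and hexokinase, which makes the ratio look sufficient, but users following your draft would get different amounts of death. At 1:2, the more dilute mixtures kill more neurons despite containing less inhibitor. The cause is unknown, and the evidence is too thin to name a safe minimum.

Write in 10 mM glucose plus 20 mM 2DG as the starting recipe. It preserves survival in Neurobasal A with B-27, though it is not a proven optimum. Then require these checks:

1. Run normal medium and a control with identical glucose and mannitol replacing 2DG. A healthy glucose control alone does not validate the mixture.
2. Score propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei across independent preparations, continuing to 96 hours.
3. Confirm that the mixture lowers NADH/NAD+ relative to the mannitol control after two hours.

Anyone changing the concentrations must repeat all three, even at an unchanged ratio. Approve only pairs that show inhibition and survive as well as their controls.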